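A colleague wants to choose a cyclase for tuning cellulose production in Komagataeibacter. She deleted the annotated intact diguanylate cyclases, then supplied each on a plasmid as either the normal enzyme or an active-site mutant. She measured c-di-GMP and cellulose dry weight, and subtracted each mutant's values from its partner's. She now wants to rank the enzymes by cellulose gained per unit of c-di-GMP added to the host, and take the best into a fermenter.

The ranking must wait, because neither gain has been measured from the host's starting level. An inactive cyclase can drive c-di-GMP below detection in a deletion strain that otherwise holds nearly as much as wild type. Such a pool can come from overlooked sources, including pseudogenes with a catalytic domain intact beyond a premature stop. Her subtraction would credit each enzyme with whatever its mutant removed, which could reorder the candidates.

She should repeat both measurements, adding the deletion strain and wild type with empty vector, and matching inducer, antibiotics and growth phase. Using the empty-vector deletion strain as the reference, she should calculate:

(active cellulose − reference cellulose) / (active c-di-GMP − reference c-di-GMP)

This ratio is useful only when the denominator is clearly above zero, and any nondetect must enter as an upper bound. Cellulose needs the new reference too, since a dead enzyme can affect phenotypes without catalysis.

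Suppression has not appeared consistently across laboratories. Comparing each mutant with empty vector will show whether it affects her ranking.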